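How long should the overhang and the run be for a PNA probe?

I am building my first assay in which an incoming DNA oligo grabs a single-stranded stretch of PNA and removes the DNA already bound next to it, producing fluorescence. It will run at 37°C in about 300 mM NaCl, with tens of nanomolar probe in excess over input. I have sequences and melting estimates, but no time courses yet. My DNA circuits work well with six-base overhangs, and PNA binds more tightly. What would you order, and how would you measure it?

Order a ten-base overhang, and expect the reaction to take minutes to tens of minutes.

Tighter binding does not guarantee faster exchange. The DNA you are removing is also held tightly by PNA, which probably hinders branch migration. Your DNA circuits plateau around six toehold bases and 10⁶ M⁻¹s⁻¹. In your new system, the rate grows roughly exponentially all the way to ten bases, yet barely nears 10⁵ M⁻¹s⁻¹. Stopping at six could sacrifice up to another order of magnitude.

Start with the design. Protect those ten bases, and make any savings in the paired region, as long as it remains stable. Screen out PNA that is self-complementary or rich in purines. Choose ordinary D-DNA for the outgoing strand unless nucleases force you to accept slower L-DNA. Make sure the input is unstructured and has no mismatch on either side of the toehold–duplex junction.

Next, calculate the wait. For excess probe at concentration R, 90% of the signal arrives at t90 ≈ 2.3/(kR). With 25 nM probe, that is about 15 minutes if you achieve 10⁵ M⁻¹s⁻¹, and about 50 minutes at a more guarded 3 × 10⁴ M⁻¹s⁻¹. Adding probe speeds things up at the price of higher background.

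Then collect a pilot trace with pure input, sampling every 15–30 seconds for at least an hour, or two hours at 25 nM. Find the true final signal from a separate sample driven to completion, since gradual curves easily pass for finished ones.

Finally, fit F(t) = F₀ + A[1 − exp(−k_obs·t)] and compute k = k_obs/R. Twice the probe should give twice the k_obs. Put your own k back into the t90 formula to choose the run length.

That last measurement matters because the evidence covers only one sequence family, read through a downstream reporter. Other GC contents, temperatures or attached dyes may behave differently, and any benefit beyond ten bases is extrapolation.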